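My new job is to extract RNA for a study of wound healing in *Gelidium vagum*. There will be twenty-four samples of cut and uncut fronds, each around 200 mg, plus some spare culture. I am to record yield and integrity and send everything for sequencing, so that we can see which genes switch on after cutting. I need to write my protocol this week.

What stands out is that this is an agar-producing red, and one in which the standard advice about polysaccharides gives the wrong answer. CTAB with lithium chloride would suit a wrack. On *G. vagum*, it would leave me with perhaps a quarter of the RNA that guanidine and a silica column can recover, and in worse condition. With so little tissue, the extraction route is my biggest decision.

I can rule out two alternatives as well. The PowerPlant kit has low yields in this alga, and phenol-based QIAzol compromises integrity. The ordinary RNeasy Plant Mini kit would do, but we have loose columns, so I will mix my own reagents.

My lysis buffer will be 8 M guanidine hydrochloride with 20 mM MES and 20 mM EDTA. Each 150–200 mg of still-frozen powder gets 0.5 mL and a full minute on the vortexer. After five minutes at 15,000 × g, I take off the supernatant, add one volume of absolute ethanol, mix, and load the RNA column. The first wash is 400 µL of 3 M sodium acetate. The second and third are each 500 µL of 70% ethanol. A drying spin comes next, then elution into 20 µL of water. I finish with DNase to be safe.

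I should not write in the methods that this works because it keeps agar from trapping RNA. That is a guess, as is the idea that rapid RNase inactivation and skipping precipitation explain it. A good yield would confirm neither.

Our culture could differ from material of another origin or season, so the spare fronds go first. I want over 1 µg of clean RNA after DNase, with 28S/18S at 1.0 or above. We have no working CTAB protocol for this alga that would be worth keeping, so I am writing up the guanidine procedure for all twenty-four samples.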